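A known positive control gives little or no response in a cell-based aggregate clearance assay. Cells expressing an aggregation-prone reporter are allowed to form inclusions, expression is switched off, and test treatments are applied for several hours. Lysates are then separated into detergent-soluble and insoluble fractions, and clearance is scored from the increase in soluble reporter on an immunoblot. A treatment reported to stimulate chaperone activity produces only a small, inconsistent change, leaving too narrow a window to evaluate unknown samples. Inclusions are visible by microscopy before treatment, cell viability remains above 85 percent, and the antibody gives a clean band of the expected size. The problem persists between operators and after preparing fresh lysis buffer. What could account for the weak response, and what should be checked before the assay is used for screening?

The likeliest problem is that a rise in soluble reporter is a poor measure of clearance. Protein released from inclusions may be degraded or reaggregate, and a small gain is hard to see against a large existing soluble pool. Measure total, soluble and insoluble reporter at shutoff and at several later times, alongside vehicle. Falling insoluble and total signal means clearance is occurring and the score is missing it. A brief proteasome inhibitor treatment, with its own control, can reveal released protein. If so, score loss of insoluble material instead. If soluble reporter falls in vehicle while total holds steady, inclusions are still capturing it, so a flat treated signal may be a real response, reflecting either release or protection.

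Next, the inclusions may be too mature, or the treatment too short. Compounds that induce chaperones need hours of transcription and translation, and many prevent aggregation better than they reverse it. Confirm activity with a suitable marker, such as Hsp70 induction, then try a dose series, a shorter expression period and a chase of up to 24 hours. If shutoff uses cycloheximide, it will block that induction, so use a regulated promoter.

Incomplete shutoff would also narrow the window by replenishing both pools. Check reporter mRNA, and allow for slow doxycycline washout if the system relies on it.

Finally, the fractionation may be consistently wrong, which fresh buffer would not fix. Harsh detergent can dissolve inclusions in every sample, while a weak spin leaves small aggregates in the supernatant. Compare with a nonaggregating reporter, load equal cell equivalents, and use a dilution series to confirm that the blot is linear. SDS-resistant material may stay in the wells and is better measured by filter trap.

The time course with all three fractions and a chaperone marker is the quickest way to separate these causes. If the treatment engages its target but nothing changes, try a genetic control, such as induced Hsp70 with a suitable J protein, or a more reversible substrate such as heat-aggregated luciferase. Before screening, require reproducible separation of controls on three separate days, ideally with a Z′ of about 0.5 or better.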